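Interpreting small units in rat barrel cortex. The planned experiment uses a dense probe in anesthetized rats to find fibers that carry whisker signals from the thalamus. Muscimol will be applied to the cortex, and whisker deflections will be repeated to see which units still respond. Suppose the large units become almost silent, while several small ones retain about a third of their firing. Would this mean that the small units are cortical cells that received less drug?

Meaning: They could still be thalamic fibers. In anesthetized mouse visual cortex, a large cortical muscimol dose reduces mean thalamocortical axon firing by around 80%, so insisting on a preserved rate misclassifies axons. Laboratories report differing results, and in the rat whisker pathway this is a risk to check against your own baseline and vehicle recordings.

Checks: Inspect average waveforms without reference to the drug response. The sign used in mice is a slow second peak, over 1 ms long, that extends across many contacts. Next, compare each candidate with somatic units at the same depth. Continued firing where those cells are nearly silent argues against a local source. If they remain active too, correct the drug coverage and repeat. Also review dose and spread if everything falls silent.

Action: Retain candidates with the waveform and residual firing as putative axons. Before the cortex recovers, inactivate the ventral posteromedial nucleus. If firing persists, check the injection site and consider another source. If it nearly disappears, classify the unit as thalamic input.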